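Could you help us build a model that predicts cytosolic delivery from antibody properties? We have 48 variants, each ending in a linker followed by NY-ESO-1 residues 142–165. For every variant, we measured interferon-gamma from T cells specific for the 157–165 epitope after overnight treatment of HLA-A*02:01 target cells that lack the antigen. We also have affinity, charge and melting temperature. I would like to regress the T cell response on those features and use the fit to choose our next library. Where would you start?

I would start by rebuilding the reporter, because your response variable may not measure delivery. Residue 165 is both the epitope's last residue and the end of your protein. With that terminus already finished, the epitope can bind surface HLA from outside while still attached to the antibody. This can account for most of the signal, so your model could select for good surface loaders.

1. On one parent antibody, retain the 15 native upstream residues and extend the insert to 172, 175, 178 or 180, the natural end of NY-ESO-1. I would expect the last two, with tails of 13 and 15, to do best. The tail prevents outside loading and must be cut off by the proteasome, which ties the signal to the cytosol. Avoid tails of one to six residues, which can silence presentation after uptake as well.
2. Expose targets to each fusion at 0.2–1 µM, using 4 °C for 3 hours in one arm and 37 °C for 18 hours in another. Wash before adding T cells. Keep the strongest warm responder that gives nothing cold. This screen matters because the suggested lengths derive from a single epitope and antibody format.
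3. Confirm that the signal falls to baseline with an escape-deficient carrier, and on HLA-matched cells lacking the receptor. TAP knockout should also reduce it substantially.
4. Separately block the proteasome, ERAP1 and ER-to-Golgi transport. Each treatment should almost erase the response while leaving recognition of pulsed minimal peptide intact. Incomplete inhibition points to more than one route. Stay with interferon-gamma, since these drugs can kill targets themselves.
5. Move the validated insert onto your variants, measure them again, and fit the model to those values.

Do not pool the old measurements with the new ones. Extra controls can reveal their background, but only a different construct removes it.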